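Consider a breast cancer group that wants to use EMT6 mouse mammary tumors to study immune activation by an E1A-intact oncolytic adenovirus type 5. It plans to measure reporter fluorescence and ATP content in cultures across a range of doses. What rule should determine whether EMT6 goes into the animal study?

Begin with what generates each signal. Fluorescence needs entry followed by sufficient reporter production. ATP falls when cultured cells die or lose activity. Tumor control can additionally draw on host immunity, which is absent from both assays.

Rejecting a negative line is therefore valid only if those signals are necessary for tumor control. B16 melanoma with ZD55 proves that they are not. It is essentially dark and unharmed at 1,000 plaque-forming units (PFU) per cell, but expresses E1A, elevates MHC I and CD80, and responds strongly as an injected subcutaneous tumor. Whether EMT6 does likewise must be measured.

Substituting E1A for fluorescence recovers some missed entry, but supplies no established link to efficacy. We thus arrive at testing efficacy itself, a choice supported by reasoning rather than by a comparison of screening methods.

In a small group of immunocompetent BALB/c mice, inject tumors of roughly 80 mm³ with 7.5 × 10^8 PFU in 50 μL each day for five days. Accept EMT6 if growth is curbed relative to vehicle controls.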